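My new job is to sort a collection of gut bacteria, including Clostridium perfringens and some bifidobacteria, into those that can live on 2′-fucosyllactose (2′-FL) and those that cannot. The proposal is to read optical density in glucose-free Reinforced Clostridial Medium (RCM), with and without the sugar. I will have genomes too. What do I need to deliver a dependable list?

A quick list would risk putting capable C. perfringens strains in the wrong column. Their RCM curves flatten early whether or not 2′-FL is there, and most of it goes unused. Put the same strains in yeast-Casitone (YC) medium and they consume it. The reason is unresolved, so I won't try to fix RCM by guessing at an ingredient. I can't assume the other species share this behavior, but a second medium is a cheap way to check.

My main job, then, is to run every RCM negative in YC, which is YCFA without the fatty acids or normal sugars. Each strain gets 48 h anaerobically with 1% 2′-FL, roughly 20 mM, and a matching culture without it. I need uninoculated medium and a proven user as well.

I also want to see the sugar go. I'll spot the final supernatants on thin-layer plates beside 2′-FL, lactose and fucose. Less 2′-FL, together with more growth or organic acid than the no-sugar culture, means use in YC. Anything else gets "use not detected" and the conditions, as long as my proven user consumed its share. If lactose and fucose both just accumulate, I'll note cleavage.

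I'll be tempted to keep chasing any negative with a GH95 fucosidase gene. But some Bifidobacterium breve strains have the enzyme inside the cell and no means of importing 2′-FL, so their failure to grow alone is expected. I should first look for two things: a secretion signal peptide, and a fucosyllactose transporter complete with binding protein. Even these are only hints, since some C. perfringens and Bifidobacterium bifidum with secreted-fucosidase genes use the sugar poorly.

I'll spend further media on strains with an intact gene and at least one of those features. Those with an internal enzyme and no transporter go down as negative in pure culture.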